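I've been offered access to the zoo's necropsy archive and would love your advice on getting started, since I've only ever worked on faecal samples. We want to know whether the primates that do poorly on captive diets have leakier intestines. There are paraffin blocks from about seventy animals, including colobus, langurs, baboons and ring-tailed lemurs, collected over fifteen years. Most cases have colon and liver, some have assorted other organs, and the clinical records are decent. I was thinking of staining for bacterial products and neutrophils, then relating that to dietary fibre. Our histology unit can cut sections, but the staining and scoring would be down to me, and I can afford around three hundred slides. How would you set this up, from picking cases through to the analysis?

I'd run a matched comparison of about forty animals, using colon and liver. Bacterial products in the liver are your best evidence of leakage, though still indirect.

- Start with the records and existing H&Es. Define doing poorly beforehand, such as chronic diarrhoea or weight loss, and match cases to controls of the same species, with similar age and block age.
- Favour necropsies within 24 hours of death and exclude autolysis and sepsis. Postmortem bacterial spread is your biggest trap.
- Budget six slides each: colon H&E, MPO for neutrophils, LPS core and cytokeratin for epithelial breaks, plus liver H&E and LPS. That leaves sixty for piloting, controls and repeats.
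- Pilot every species, including old blocks, with positive tissue and isotype controls. Stain freshly cut sections and keep matched pairs in the same run.
- Score blind in QuPath, excluding luminal bacteria, and ask the zoo pathologist to review the H&Es.
- Avoid ranking species by colonic LPS or MPO, since both can be high despite an intact barrier, as in healthy African green monkeys. That may not apply to your species, so check each one's baseline in its controls.

Make liver LPS-positive area your primary outcome, with one value per animal, and compare within pairs, checking for an effect of postmortem interval. Treat fibre as a secondary analysis within species, because colobus and langurs are foregut fermenters and diet will track species. Ask for old diet sheets early, as a diet change could be your best comparison. If good controls are scarce, concentrate on the two best-represented species.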